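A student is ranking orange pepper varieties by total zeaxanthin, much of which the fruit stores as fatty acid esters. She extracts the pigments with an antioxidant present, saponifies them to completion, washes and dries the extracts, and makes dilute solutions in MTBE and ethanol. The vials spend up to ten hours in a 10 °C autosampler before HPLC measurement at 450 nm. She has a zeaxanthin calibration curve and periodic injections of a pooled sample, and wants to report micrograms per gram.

Question 1. When can a cooled autosampler make carotenoid results too low?

The risk arises when extracts rich in very apolar esters, such as zeaxanthin dipalmitate, stand cold for hours. Their signal can drop steeply, probably because the esters crystallize, even in solvent containing MTBE. Such extracts belong at 20 °C with an antioxidant.

Question 2. Does this student need to change her tray temperature?

She does not. Complete saponification removed the fatty acids, so the esters present in the fruit are absent from her vials. She is measuring dilute free zeaxanthin, a more polar compound that should remain dissolved under these conditions. Keeping it cool and dark is appropriate.

Question 3. How should she obtain her ranking?

She should review the pooled injections as in any batch and read each concentration from the calibration curve. Content in micrograms per gram equals concentration in micrograms per mL, multiplied by final volume in mL and any dilution factor, divided by tissue mass in grams. She can then rank the variety means and report the variation among replicate fruits.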